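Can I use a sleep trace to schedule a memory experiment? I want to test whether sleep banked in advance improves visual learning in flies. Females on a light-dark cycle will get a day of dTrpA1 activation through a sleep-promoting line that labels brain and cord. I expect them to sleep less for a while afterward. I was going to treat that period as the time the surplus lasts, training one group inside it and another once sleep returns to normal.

Your schedule assumes that the reduced sleep is caused by the surplus, so test that first. In males in constant darkness, at least one driver gives extra sleep and a later drop that depend on different cells. Suppressing cord expression with tsh-Gal80 removes only the drop. Under light-dark cycles, males of that line apparently show the drop without gaining any sleep. The separation has not been established for your sex and lighting, so pilot it in your own conditions.

Record females with and without tsh-Gal80, each alongside parental controls, for a day at 22°C, a day at 29°C and a day back at 22°C. Confirm cord suppression and intact brain expression with GFP at identical imaging settings. Compare baseline-corrected effects for activation and recovery separately, interpreting recovery only if both versions gain similar sleep.

If the drop is unchanged, keep your window as a provisional schedule. If it shrinks, your window partly reflects Gal80-sensitive cells, so use the Gal80 females and train at preset intervals, such as 2, 8 and 24 hours after cooling.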